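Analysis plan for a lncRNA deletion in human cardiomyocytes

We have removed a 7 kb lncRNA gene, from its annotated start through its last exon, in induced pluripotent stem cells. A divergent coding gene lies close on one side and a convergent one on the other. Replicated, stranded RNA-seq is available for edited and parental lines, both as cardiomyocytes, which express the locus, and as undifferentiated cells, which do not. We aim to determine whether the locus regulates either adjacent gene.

The breakpoints were chosen from the annotation, so the deletion removes the known transcript's end while possibly sparing unannotated promoters on either strand. An upstream start could now drive RNA into the convergent gene, and an antisense RNA that formerly ended within the locus could enter the divergent one. Gene counts alone would make either event look like regulation.

1. As the primary analysis, we will plot uniquely mapped cardiomyocyte coverage through both coding genes, by strand and genotype, at a scale that exposes weak intergenic signal.

2. We will locate actual starts and ends in parental cells, using CpG islands as promoter clues, and flag transcripts whose promoter is retained but whose end is deleted.

3. We will trace each flagged transcript in edited cells and record whether it falls to background before the adjacent gene.

4. We will test strand-specific counts between genotypes in two shared windows, from the promoter to the first breakpoint and from the second breakpoint to the neighbor. Abundance will be calculated as reads / (window length in kb × millions of mapped reads), to judge whether an extension could account for any gain in the neighbor.

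5. We will assemble edited-line reads de novo, seek transcripts that cross the junction and join a neighbor, and confirm them by strand-specific RT-PCR. We will not assume that they yield protein.

6. We will repeat the comparison in undifferentiated cells. Extensions should follow the surviving promoter's activity, so changes where it is silent may reflect DNA effects, culture state or clonal background.

If an extension reaches a neighbor, we will attribute that gene's change to the allele, leave normal function unresolved, and propose inserting a terminator to test causation. If adequate coverage shows none, RNA, transcription and DNA effects will still need separating. Evidence on this artifact is thin, and its frequency, size and causal contribution are not established, so we will inspect both sides however small the changes are.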